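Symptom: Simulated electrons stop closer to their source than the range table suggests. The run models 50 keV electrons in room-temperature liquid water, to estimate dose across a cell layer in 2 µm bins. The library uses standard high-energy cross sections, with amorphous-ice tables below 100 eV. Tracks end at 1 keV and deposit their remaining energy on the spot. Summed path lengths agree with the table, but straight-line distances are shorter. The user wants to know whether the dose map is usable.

Diagnosis: This is the ordinary difference between path length and displacement. A continuous-slowing-down range is measured along the track, and scattering bends that track, so its endpoints lie closer together.

Ice tables deserve suspicion when electrons are followed down to thermal energy in liquid water. Their elastic values randomize direction too slowly and inflate thermalization distances, especially below 20 eV. Such work calls for liquid-derived mean free paths with matching angular distributions. Findings differ between laboratories, so anyone doing it should check against both photoinjection and radiolysis distances.

Here, however, tracking stops at 1 keV, so the ice tables are never consulted. The travel omitted below that cutoff amounts to tens of nanometers, far less than one bin.

Action: Keep the library and proceed as usual. Confirm in the run log that the cutoff also applies to secondaries, and that deposited plus escaping energy equals emitted energy. Compare only summed path lengths with the range table. Then divide the energy deposited in each bin by its mass and report the dose map.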